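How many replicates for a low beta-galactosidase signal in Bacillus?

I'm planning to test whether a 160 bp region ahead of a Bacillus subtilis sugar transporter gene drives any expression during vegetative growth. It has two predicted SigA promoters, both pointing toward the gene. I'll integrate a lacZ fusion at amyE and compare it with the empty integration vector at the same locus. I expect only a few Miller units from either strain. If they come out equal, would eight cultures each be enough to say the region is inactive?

No number of cultures would settle it, because replication cannot tell you whether the empty vector is the right baseline. In E. coli chromosomal lacZ fusions, the strain without an insert can read around twice as high as one carrying a fragment with its promoter knocked out. A real weak promoter then merely lifts the fragment to the level of the control. Whether B. subtilis does this too is an open question, so check the baseline in your own construct and don't import a correction factor.

1. Find the −10 element of each predicted promoter. SigA is the housekeeping counterpart of sigma-70 and recognises the same kind of element.
2. Replace the conserved adenine at −11, the second position of the hexamer, with thymine. Leave the fragment's length and cloning junctions exactly as they are.
3. Make each single mutant and the double mutant. The singles help assign the activity, while the double estimates the background without assuming that the two contributions add up.
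4. Integrate them all at amyE in the same parent strain. Grow and assay them together with the intact fusion and the empty vector, using three or more independent cultures apiece.
5. Calculate activity as the intact mean minus the double-mutant mean. For its standard error, square the two standard errors, add them and take the square root.

A reproducible loss of signal on mutation means that the region is active, even if the intact fusion ties with the empty vector. If there is no loss, write that you detected no activity from those two elements. Then map the start sites in case the predictions missed the real promoter, or repeat under conditions that relieve repression. For a sugar transporter, try leaving out glucose and supplying the likely substrate.

If you can only build the two strains you describe and they read alike, report the region's activity as unresolved.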